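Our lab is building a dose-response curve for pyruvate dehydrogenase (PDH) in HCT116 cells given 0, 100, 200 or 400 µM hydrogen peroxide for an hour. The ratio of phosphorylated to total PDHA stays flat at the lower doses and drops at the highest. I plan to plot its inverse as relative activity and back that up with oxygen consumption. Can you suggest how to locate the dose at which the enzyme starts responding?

Build the curve from measured catalytic rates, because the inverse ratio could slope the wrong way. Peroxide puts a second brake on PDH through reversible oxidation of three DLAT cysteines. At your top dose, that brake probably outweighs the dephosphorylation. At lower doses, activity may already be falling behind an unchanged blot.

1. Seed all dishes equally and stagger dosing to keep exposures identical. Peroxide disappears fast, so cell number affects the effective dose.

2. Prepare mitochondria in buffer containing phosphatase inhibitors. Omit DTT and mercaptoethanol, and check any kit for reductants that might restore the enzyme.

3. Measure PDH rate, divide by protein, and plot it as a percentage of the untreated value. Add doses around the first reproducible change, and show phosphorylation in a separate panel.

4. Collect oxygen data both with and without glutaminase inhibition. Otherwise, increased glutamine use could appear to confirm an activation that never happened.

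Reports of this inhibition are not unanimous, and its dose range is poorly mapped. Pilot 0 and 400 µM first to check the direction in your cells.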